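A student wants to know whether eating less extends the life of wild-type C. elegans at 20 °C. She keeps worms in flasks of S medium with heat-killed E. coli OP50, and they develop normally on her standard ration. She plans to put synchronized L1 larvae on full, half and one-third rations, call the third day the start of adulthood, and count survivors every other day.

A worm enters an adult survival curve only if it first matures. Let C be the standard food concentration, q its content of the limiting nutrient per cell, and T the nutrient level larvae require. In this simple model, a d-fold dilution permits maturation when qC/d ≥ T. The largest tolerable dilution is therefore D = qC/T.

Normal growth at full ration establishes only that D ≥ 1. Live bacteria may allow a few dozenfold dilution, but heating probably lowers q, and D can fall below 2. Half ration then yields arrested dauer larvae.

Because T is a larval requirement, the solution is to keep d = 1 throughout development. She should rear everyone on her standard ration, confirm adulthood, wash the worms, and then divide them among the three diets.

If restriction must begin at L1, she needs to measure D, since the evidence for its size is thin. She should try her batch at 200, 100, 75, 50, 33 and 25 percent, count adults daily for a week, and use only rations on which nearly all mature.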